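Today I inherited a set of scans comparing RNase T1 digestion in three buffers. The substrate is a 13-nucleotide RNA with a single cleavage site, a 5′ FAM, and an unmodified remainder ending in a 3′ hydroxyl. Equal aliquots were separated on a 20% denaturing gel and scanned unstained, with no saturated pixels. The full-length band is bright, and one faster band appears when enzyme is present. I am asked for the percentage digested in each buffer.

Band weighting would need thought with a FAM–BHQ1 probe. That quencher can lose most of its effect during denaturing PAGE, probably by chemical modification, so factors from solution or FRET distances can greatly understate cleavage.

This RNA carries only FAM, however, so there is no quencher to lose. Each visible molecule has one fluorophore, and I can treat both species as equally bright. I will subtract background, calculate 100 × product/(product + full-length) for each lane, and compare the buffers as usual.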